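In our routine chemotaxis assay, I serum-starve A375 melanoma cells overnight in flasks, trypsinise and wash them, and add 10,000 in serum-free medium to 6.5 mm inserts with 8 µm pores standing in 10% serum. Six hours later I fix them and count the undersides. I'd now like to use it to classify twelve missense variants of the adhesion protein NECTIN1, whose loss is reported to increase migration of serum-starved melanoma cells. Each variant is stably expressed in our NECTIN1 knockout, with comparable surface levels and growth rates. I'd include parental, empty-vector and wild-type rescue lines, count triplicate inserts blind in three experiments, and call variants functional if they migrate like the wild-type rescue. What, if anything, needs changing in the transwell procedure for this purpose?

The comparison between lines is well controlled. Matched surface levels address trafficking differences, similar growth and a six-hour run make proliferation an unlikely confounder, and the empty vector covers effects of the construct. The remaining question is whether the procedure lets NECTIN1 act.

Trypsin can cleave surface proteins, so levels matched in culture might not hold at seeding. Non-enzymatic detachment would avoid that, but either method also pulls apart the junctions formed during overnight starvation. This matters because NECTIN1 binds partners on neighbouring cells, and is expected to restrain migration mainly through those contacts.

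Could they re-form in time? A 6.5 mm insert has an area of about 33 mm², giving roughly 300 cells per mm². At an assumed 300 to 600 µm² per spread cell, only about 10 to 20% of the membrane is covered. Many cells could reach a pore without touching a neighbour. Wild-type rescue and empty-vector cells might then migrate alike, and adhesion-defective variants would be called functional. Replication and blinding would not correct this.

The serum attractant also diffuses upwards and begins to relieve starvation. It is needed for chemotaxis, but it means that simply seeding more cells would leave junctions forming just as starvation ends and migration begins. Contacts should be established beforehand.

I therefore recommend seeding the cells on the inserts near confluence, letting them attach, and starving them there overnight with serum-free medium in both chambers. Start the six-hour assay by moving the undisturbed inserts into 10% serum. Fix parallel inserts at transfer to account for cells that crossed overnight, and confirm that empty-vector and wild-type rescue cells separate clearly in this format before classifying the twelve variants.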